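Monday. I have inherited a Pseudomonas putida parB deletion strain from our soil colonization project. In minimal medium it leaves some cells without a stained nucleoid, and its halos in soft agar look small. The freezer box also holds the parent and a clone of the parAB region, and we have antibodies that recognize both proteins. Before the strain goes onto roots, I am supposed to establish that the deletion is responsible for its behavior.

My first impulse is to add the genes back and trust a good blot. But what would I conclude if the cells stayed abnormal? In P. aeruginosa, a parB mutant with an integrated wild-type copy can show normal-looking ParA and ParB and still missegregate and move poorly. The partners stabilize each other, and a population blot could hide errors of balance or timing. That explanation is unproven, and the observation comes from one allele in one background. P. putida may be more tolerant, which I can check along the way.

So my deciding experiment will be to rebuild the original locus.

First, I will put the wild-type region, with homology on both sides of the deletion, into a sacB suicide vector. I will freeze the single-crossover integrant and carry on however sick it looks.

Second, I will select the next crossover on sucrose. Excision can leave either allele, so I need PCR and sequencing to show that no vector, duplication or deletion remains.

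Third, I will grow parent, mutant, integrant and revertant in one batch of medium and harvest them at the same phase, since both conditions affect anucleate frequency.

Fourth, I will count. About 1,000 cells should reveal a defect of a few percent, but claiming full rescue takes at least 5,000. If none is anucleate, the 95% upper bound is about 3/5,000, or 0.06%. Swimming and swarming get their own assays, provided the parent does both, because faster growth cannot vouch for them.

Fifth, I will blot both proteins and compare ParB foci with the parent's by immunofluorescence.

If the revertant recovers, the cause lies in the replaced region, though neighboring genes or loss of ParA could contribute. In P. aeruginosa, partial deletions keeping ParB's first 90 residues preserve ParA, so I could try that and verify it by blot. I will chase secondary mutations mainly if a confirmed revertant stays defective.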